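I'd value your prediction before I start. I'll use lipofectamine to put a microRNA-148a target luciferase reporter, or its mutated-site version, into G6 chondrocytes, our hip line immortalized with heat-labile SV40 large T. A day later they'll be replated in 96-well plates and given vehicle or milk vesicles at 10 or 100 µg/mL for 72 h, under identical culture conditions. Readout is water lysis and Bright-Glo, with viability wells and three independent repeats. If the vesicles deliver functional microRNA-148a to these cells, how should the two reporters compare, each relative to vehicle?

Let's sketch what this assay needs. MicroRNA reporters were developed in easily transfected, dividing lines, and they rely on working Argonaute machinery, a target that isn't already fully repressed, and enough luciferase remaining at readout. We can reasonably expect G6 cells to have the machinery. Mature bovine and human microRNA-148a also share their sequence, so the delivered molecule should recognize the site. Endogenous microRNA-148a may narrow our window, but it would have to nearly saturate repression to hide delivery, and nothing here suggests that.

Could large T mislead us? It alters p53, Rb and proliferation, and its activity here depends on temperature, so it could change plasmid expression or vesicle uptake. But both reporters sit in the same line under the same conditions. To fake our result, it would have to make vesicles act selectively on a few bases in the target site. General changes in growth or transcription will affect the mutant too. Immortalization therefore limits how far we extend the effect size to primary cartilage, but is unlikely to create the difference.

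What about timing? We read about four days after transfection, when transient expression will be declining. Luciferase is usually still well above background then, and replating a common pool gives vehicle and treated wells the same starting plasmid load. Because firefly luciferase turns over within hours, old enzyme won't mask repression.

So, given functional delivery, we expect the intact reporter to fall below its vehicle control, probably more at 100 than at 10 µg/mL, while the mutant stays near its own vehicle level. The fall may be modest, particularly at the lower dose. If vesicles shift both signals through growth or viability, we should still see the intact-to-mutant ratio drop. That would show site-dependent repression consistent with delivery, although the pattern alone would not exclude induction of the cells' own microRNA-148a.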